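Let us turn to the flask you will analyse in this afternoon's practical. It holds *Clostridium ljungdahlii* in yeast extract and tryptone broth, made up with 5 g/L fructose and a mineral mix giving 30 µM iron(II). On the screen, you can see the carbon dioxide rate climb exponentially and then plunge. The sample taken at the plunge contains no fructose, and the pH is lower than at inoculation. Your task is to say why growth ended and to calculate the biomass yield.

Had we relied on yeast extract and tryptone for iron, I would distrust that yield. Without a supplement, this bacterium still finishes its fructose, but takes about twice as long and makes substantially fewer cells. You would see a flat rate with sugar left over, and you should then test iron before blaming acid. Our mineral mix supplies enough, however, and the rate climbs until the sugar disappears. So conclude that carbon ran out, and divide the dry biomass gained by the fructose consumed to get the apparent yield in this broth.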